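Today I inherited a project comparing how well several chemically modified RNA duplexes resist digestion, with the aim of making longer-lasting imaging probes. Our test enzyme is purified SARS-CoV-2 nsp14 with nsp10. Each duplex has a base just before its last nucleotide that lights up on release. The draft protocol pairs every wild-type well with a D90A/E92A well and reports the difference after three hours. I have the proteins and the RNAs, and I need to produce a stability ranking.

That subtraction works only if the mutant cuts nothing, and I do not know that. It may have slow nsp10-dependent activity, although other labs find none by FRET or gels. The disagreement is unexplained, so I have to check our stock.

Three hours could make a small activity matter. Conversion is approximately 1 − exp(−3rt/T), with r the relative rate, t the elapsed time and T the time wild type needs to reach 95%. If r were 0.05, about half the RNA would be gone by 5T. Subtracting that would make an easily digested probe look fairly stable.

First, I will set up a pilot with about 10 µM unmodified duplex, 0.01–0.1 µM nuclease, a tenfold excess of nsp10 and 2 mM magnesium at 30°C. I will follow the 2-aminopurine continuously, exciting at 310 nm and reading at 380 nm.

Second, each duplex gets its own enzyme-free zero. With equimolar free reporter as the upper standard, conversion is (F − F_RNA)/(F_free − F_RNA).

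Third, I will keep the reporter position the same throughout and record well beyond the wild-type plateau. A penultimate reporter requires two cuts, so an early flat stretch may only be a lag.

Fourth comes the control I most need before calling any rise contamination. Using separately purified proteins at matched concentrations, I will run nsp10 alone, wild type alone, mutant alone and both mixtures. Comparable digestion by a single component would point to stray RNase. Digestion only on mixing would support catalysis by the complex, though wild-type carryover would look the same.

Fifth, I will examine the same mutant preparation on a gel for cleavage products.

Finally, I will rank the duplexes by their wild-type lags and subsequent linear slopes per unit enzyme. The mutant gets its own entry, stating whether activity was detected, under what conditions and with what detection limit.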